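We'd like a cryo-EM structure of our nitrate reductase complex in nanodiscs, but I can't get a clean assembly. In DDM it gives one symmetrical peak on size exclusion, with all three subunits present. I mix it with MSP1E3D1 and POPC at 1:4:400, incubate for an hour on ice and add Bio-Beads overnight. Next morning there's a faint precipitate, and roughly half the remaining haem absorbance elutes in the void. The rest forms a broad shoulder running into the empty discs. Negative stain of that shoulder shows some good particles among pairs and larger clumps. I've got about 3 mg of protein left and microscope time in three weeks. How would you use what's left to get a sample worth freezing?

My best bet is too few discs per complex, compounded by fast detergent removal. Your ratio provides only two discs each, which encourages sharing and aggregation. I'd spend 0.6 mg screening this week.

1. Set up six 100 µg assemblies, using complex:MSP:POPC ratios of 1:10:1000, 1:10:1250 and 1:20:2400, each with beads added at once or in three portions an hour apart. Dissolve the lipid until clear in cholate, keep final cholate at 15 to 20 mM and glycerol below 3%, and use about 0.6 g damp beads per mL overnight at 4 °C.

2. Spin, run analytical size exclusion following haem absorbance, and check the best by negative stain and activity. If this is NarGHI, uniform pairs may be its native dimer and worth keeping. Check the DDM sample's mass, and try the larger MSP2N2 if dimers assemble poorly.

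3. In week two, scale up 1.2 mg at the same concentrations. Remove empty discs using a tag unique to the complex, if available, then run size exclusion and freeze individual peak fractions that day at 1 to 3 mg/mL. Thin carbon supports help if it's too dilute.

4. Keep the remaining 1.2 mg for a repeat and backup grids in DDM, which could well deliver the structure themselves.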